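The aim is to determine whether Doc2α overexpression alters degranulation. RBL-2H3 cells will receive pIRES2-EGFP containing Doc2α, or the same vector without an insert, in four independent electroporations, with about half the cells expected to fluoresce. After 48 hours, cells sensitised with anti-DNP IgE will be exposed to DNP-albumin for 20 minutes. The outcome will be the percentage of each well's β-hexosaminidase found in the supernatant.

Enzyme in a supernatant is the summed output of all cells in the well, whether or not they carry the plasmid. When only half express it, a direct comparison with vector can make an active protein seem inert. Munc13-4 behaves this way in RBL-2H3 cells, showing little enhancement in untreated cultures and a strong one after a day of G418. The same treatment raises EGFP positivity to approximately nine cells in ten. Whether Doc2α has an effect remains open, so it will be tested in enriched cultures.

The procedure will be as follows.

1. Both vectors will be checked for a neomycin-resistance gene that is expressed in mammalian cells.
2. Cell input will be at least doubled, as recovery after selection cannot yet be predicted.
3. Cultures will spend the first 24 hours without drug and the second 24 hours in 0.6 mg/ml G418. Construct and control will be handled identically, including sensitisation.
4. At 48 hours, survivors will be washed, counted and dispensed at matched viable numbers. An aliquot will be scored for fluorescence.
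5. Triplicate wells will receive antigen or buffer. Percentage release will equal 100 × supernatant activity / (supernatant activity + cell lysate activity).
6. Buffer values will be reported and subtracted. Selected controls remain responsive to antigen and typically release under 3% spontaneously in 20 minutes, so substantially higher values will prompt a check of cell health.

If enrichment is poor, the G418 dose or delivery will be optimised before a negative finding is accepted. Estimates will not be adjusted for the fluorescent fraction. Although depletion of untransfected cells is the probable basis of the benefit, increased expression per survivor could contribute.

The primary result will be the mean paired difference between selected Doc2α and selected vector cultures across the four electroporations, with its 95% confidence interval.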